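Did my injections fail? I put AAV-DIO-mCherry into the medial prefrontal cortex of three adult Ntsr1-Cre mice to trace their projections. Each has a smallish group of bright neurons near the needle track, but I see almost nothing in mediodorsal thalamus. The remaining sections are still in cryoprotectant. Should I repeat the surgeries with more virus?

Ntsr1-Cre does not always label layer 6 in prefrontal cortex, and labs disagree on its pattern. GN220 can mark just a modest set of layer 5a neurons projecting heavily to nucleus accumbens. A line listed as GN209 can mark chiefly layer 6 corticothalamic cells, with occasional layer 5 cells. Founder line remains an untested explanation. Before reinjecting, identify your line, immunostain mCherry, and image both accumbens and thalamus. Counterstain to see whether the somata occupy layer 5a, between the calbindin and Ctip2 bands. Count them too, since sparse labeling could itself explain your empty thalamus.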